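Peroxisomal targeting tags can be ranked by racing import against a cytosolic protease. In glucose-grown Saccharomyces cerevisiae BY4741, the reporter is RFP, a TEV cleavage site, YFP and a C-terminal tag. You would expect a better tag to protect more reporter from TEV protease, leaving more intact protein on a western blot. Instead, anti-RFP blots of whole-cell lysate show no difference between PTS1 and the enhanced tag ePTS1 across protease levels. Yet at high protease expression, imaging shows that ePTS1 concentrates RFP in peroxisomes roughly ten times more strongly. Pex5p binding, VioE enzyme sequestration and growth arrest by sequestering essential proteins all agree with the imaging rank.

A possible explanation is that the protease rides into the peroxisome on its substrate and keeps cutting, while RFP's location still records whether import came first. This isn't established, and the blot may simply be too insensitive. Either way, rank tags by imaging.

1. Express CFP-fused TEV protease at 1, 12 and 140 times baseline, the range from pREV1 to pTDH3, and include a no-protease control.
2. Dilute overnight cultures 50-fold into synthetic complete medium with 2% glucose, lacking uracil for selection, and grow for six hours at 30 °C.
3. Image live cells by confocal microscopy with a 100× objective. Calculate B as mean peroxisomal RFP brightness divided by mean cytosolic RFP brightness.
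4. Compare tags at the same protease level, starting with the highest, where the tenfold gap is known to appear. A higher B indicates more effective import.
5. To estimate the fraction imported before cleavage, use f = Bv/(Bv + 1 − v), where v ≈ 0.0085 is the peroxisomal share of cell volume. Peroxisomes several times brighter than the cytosol hold only a few percent of the RFP. Absolute fractions are approximate, but the ranking is independent of v if the strains share it.

Keep the protease in the assay. In ordinary imaging, PTS1-tagged VioE-YFP looks fully peroxisomal yet still makes about a third as much pigment as when import is blocked, so puncta alone do not show fast import.

Imaging is also the place to start in similar systems, but don't assume it resolves closely matched tags or carries over to PTS2 tags or other cargoes, proteases, organisms or organelles. Confirm those rankings with a protease-free assay, and re-estimate v if peroxisome abundance changes.

A blot is still suitable for confirming that the protease cuts. When two tags give matching bands, do not conclude that they import equally well, and choose between them by where the RFP ends up.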